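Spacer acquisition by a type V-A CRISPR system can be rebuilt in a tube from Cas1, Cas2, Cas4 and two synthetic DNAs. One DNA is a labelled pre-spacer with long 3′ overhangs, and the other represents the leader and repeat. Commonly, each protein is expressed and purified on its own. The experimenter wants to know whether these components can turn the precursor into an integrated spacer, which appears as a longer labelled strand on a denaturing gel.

The most important choice is when Cas1 enters the tube. Some type I systems need Cas1 to activate Cas4, which encourages mixing everything at once. With separately purified Francisella proteins, however, Cas1 can shut Cas4 off, perhaps by binding it or by shielding the DNA. Untrimmed pre-spacers then give no detectable integration. Either co-express and co-purify all three proteins, or let Cas4 work first as follows.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 requires the reductant.
2. Add about 10 nM of 5′-labelled duplex with the PAM complement in its overhangs. This motif stalls Cas4's 3′ to 5′ degradation.
3. Titrate Cas4 and sample over time, choosing conditions in which shortened DNA persists. Full-site integration favours an overall length of 27–29 nucleotides and overhangs of 4–6, and fails with overhangs below 3.
4. Pretreat with Cas4 alone, typically at 5 µM for 30 minutes at 18 °C. Nanomolar amounts are unlikely to work.
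5. Add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin target for 30 minutes at 30 °C. Excess Cas2 promotes full-site integration.
6. Quench with EDTA and proteinase K, and resolve half-site and full-site products by denaturing PAGE.

Include simultaneous and no-Cas4 reactions. Verify the integrase on pre-trimmed DNA without Cas4, compare cleavage with and without Cas1, and exclude contaminating nucleases with a catalytic Cas4 mutant. Sequence junctions before asserting correct PAM removal or orientation.

The evidence is qualitative and comes from one system. Manganese, 37 °C and plasmid targets are untested and should not be assumed to rescue simultaneous mixing. Pre-trimmed DNA needs no staging, while a Cas1-dependent Cas4 needs its partner present. Try both orders with any unfamiliar system.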